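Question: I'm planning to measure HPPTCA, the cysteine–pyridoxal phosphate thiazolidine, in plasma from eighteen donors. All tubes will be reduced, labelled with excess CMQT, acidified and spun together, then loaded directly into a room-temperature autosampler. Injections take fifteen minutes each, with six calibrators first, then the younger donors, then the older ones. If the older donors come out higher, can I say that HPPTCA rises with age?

Best answer: Your vials are prepared together but read hours apart, with reagent still in them. Any mixture that hasn't finished reacting will shift towards its products as it queues. Crystallographers meet this with proteins that slowly pair up in the fridge: the first chromatogram can show far less of the paired form than one run days later.

Your late-arriving form is labelled HPPTCA. The calibrators get the least time to make it, which inflates every donor's result, and the older donors get the most. You could see an age trend in eighteen identical plasmas.

What you have to know about this assay is that spare CMQT labels HPPTCA after the acid goes in, probably because acid frees the sulfur from its ring. The peak takes about five hours to level off, then lasts at least two days. Cysteine hardly moves, so it won't warn you.

After adding acid (10 µL of 3 M perchloric per 50 µL plasma), leave all tubes, calibrators included, for five hours at room temperature. Don't chill them, neutralise them or remove the CMQT. Then spin at 12,000 × g for ten minutes and start the queue.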